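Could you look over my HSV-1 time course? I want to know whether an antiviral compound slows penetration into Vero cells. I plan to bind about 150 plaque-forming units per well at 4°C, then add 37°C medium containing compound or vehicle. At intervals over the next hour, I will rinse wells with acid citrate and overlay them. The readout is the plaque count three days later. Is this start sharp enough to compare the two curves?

Yes, cold binding followed by 37°C suits this experiment. That start falls short when pooled cells must share a stage of viral gene expression. Onset varies widely even among cells whose nuclei receive virus together, and such work benefits from a shift to 39°C and a multiplicity near 20.

Your readout, however, is the number of plaques that survive an acid rinse. A virion is either protected when the acid arrives or it is not. Whether it starts transcribing promptly or two hours later, it makes one plaque by day three, so variation inside the nucleus never enters your time axis. Go ahead as planned.

1. Chill confluent monolayers, using a separate plate for each time and triplicate wells for each treatment.
2. Bind your inoculum for one hour at 4°C, rocking every 15 minutes. Keep the low dose, since you need countable plaques.
3. Remove unbound virus with cold PBS. Add 37°C medium with compound or vehicle, and start the clock.
4. At 0, 5, 10, 20, 30, 45 and 60 minutes, treat the appropriate wells with pH 3 citrate buffer for one minute, then wash twice with PBS.
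5. For each treatment, rinse additional wells with PBS alone at 60 minutes to measure total infectious virus associated with the cells.
6. Apply a compound-free methylcellulose overlay, incubate at 37°C for three days, then fix, stain and count.
7. Calculate percent penetration as 100 times the acid-treated count divided by the matching PBS count. Compare the time to half-maximal penetration across independent experiments, and report the plateaus too.

The acid-treated wells from time zero should be nearly empty. If they are not, check the buffer's pH and whether the plates warmed during binding.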